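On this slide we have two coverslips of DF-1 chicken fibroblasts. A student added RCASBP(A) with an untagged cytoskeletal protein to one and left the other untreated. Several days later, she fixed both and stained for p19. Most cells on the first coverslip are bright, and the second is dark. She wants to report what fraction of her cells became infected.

Can she trust that stain? With ordinary chick embryos, even SPF ones, we would hesitate. Endogenous proviruses make patches of Gag in some embryos and not others, so a dark control settles little, and we detect the vector's subgroup-specific envelope instead. But look at her cells. DF-1 comes from line 0 chickens, which lack those loci, so p19 here does report infection. She should set her threshold on the untreated coverslip, count randomly chosen fields, and divide the p19-positive cells by the total, just as she intended.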